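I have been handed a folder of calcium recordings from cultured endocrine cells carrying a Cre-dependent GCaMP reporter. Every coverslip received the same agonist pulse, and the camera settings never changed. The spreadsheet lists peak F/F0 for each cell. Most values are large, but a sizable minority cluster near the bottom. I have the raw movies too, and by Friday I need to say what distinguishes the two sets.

Normally I would trust division by F0 to remove differences in indicator amount, then look for a biological cause. That fails in very dim cells, because subtracting an empty region leaves the cell's own autofluorescence in the denominator. With resting indicator signal G, autofluorescence A and true fold change R, I would observe 1 + (R − 1) × G/(G + A). Scarce GCaMP could shrink a ratio severalfold, and even Rosa26 reporters can express unevenly.

So my first plot will be peak ratio against background-subtracted baseline. Next I will compare time to peak, half-width, noise and bleaching. If the small responders are faint and noisy with ordinary timing, I will suspect weak expression. If they are bright, elevated resting calcium is likelier. Matching baselines or changed kinetics would also send me toward physiology.

Should they prove dim, I will report counts, amplitudes and kinetics by brightness group, without pooling amplitudes or claiming less calcium entry. The autofluorescence account is untested, so I will request GFP staining and reporter-negative cells to estimate A.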